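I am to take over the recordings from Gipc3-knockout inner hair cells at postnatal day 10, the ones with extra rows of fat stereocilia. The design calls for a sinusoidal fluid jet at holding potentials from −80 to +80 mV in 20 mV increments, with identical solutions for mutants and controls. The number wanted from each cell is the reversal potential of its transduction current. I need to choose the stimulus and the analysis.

These are the cells in which a sinusoid understates the maximum current, and in which an excitatory step between two bursts brings out more. If I were after maximum conductance or a channel count, I would include that step.

Here I only need the voltage at which the current changes sign. Since I = g(V − Erev), opening fewer channels reduces the slope and leaves the zero crossing where it is. All I require is a clear, repeatable response.

I'll choose a moderate sinusoid that leaves the rows together and hold its amplitude fixed across voltages. At each potential I'll subtract the current in the inhibitory phase from that in the excitatory phase, which removes the background. Then I'll plot the difference against voltage, correct for junction potential and series resistance, and interpolate between the points on either side of zero. Returning to −80 mV at the end will show whether the recording has run down.

I'll use the ordinary sinusoid for both genotypes and compare their zero crossings.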